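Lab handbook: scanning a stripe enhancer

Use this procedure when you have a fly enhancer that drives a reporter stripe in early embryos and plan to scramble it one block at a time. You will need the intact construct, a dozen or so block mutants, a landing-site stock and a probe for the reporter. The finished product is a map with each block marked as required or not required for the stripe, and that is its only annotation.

1. Check what the map will claim. Single mutants can mislead when they are used to assign roles. In even-skipped stripe 2+7 reporters, mutating predicted Caudal sites abolishes stripe 2, but also mutating Hunchback sites brings it back, because the Caudal-site sequences block Hunchback repression. Calling a block activating would therefore take a double mutant with a candidate repressor's sites. This map records only requirement, and a block is required whether it activates or holds off a repressor, so single mutants are enough.

2. Integrate the intact construct and every block mutant at the same landing site. This keeps genomic position from masquerading as an effect of the mutation.

3. Stain the lines together and image embryos of matching age with identical settings, because stripes change quickly during development.

4. Compare each mutant with the intact construct, which shows where the stripe belongs and confirms that the stain worked.

5. Mark a block as required when scrambling it abolishes the stripe. Once every block is scored, file the map as complete.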